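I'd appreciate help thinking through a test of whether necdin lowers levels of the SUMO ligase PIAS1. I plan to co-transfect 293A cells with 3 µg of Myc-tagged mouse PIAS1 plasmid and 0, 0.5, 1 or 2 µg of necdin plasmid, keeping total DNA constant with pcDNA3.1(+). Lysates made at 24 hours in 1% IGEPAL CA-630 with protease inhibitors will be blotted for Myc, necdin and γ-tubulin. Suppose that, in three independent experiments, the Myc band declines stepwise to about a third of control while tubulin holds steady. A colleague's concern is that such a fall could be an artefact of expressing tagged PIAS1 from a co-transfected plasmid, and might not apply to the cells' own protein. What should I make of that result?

In a co-transfection, the plasmids enter largely the same cells, and the Myc blot reports how much PIAS1 those cells accumulate from the construct. Every lane receives the same amount of the same tagged plasmid, so any effect of the tag or of overexpression alone is already present in the lane without necdin. Neither would produce a stepwise decline by itself.

What could vary across the series is competition for the cell's expression machinery. Your pcDNA3.1(+) filler holds total DNA constant and carries a CMV promoter, so promoter load is also about constant, assuming necdin is in a similar vector. Making necdin does add some translational load. As a rough guide, though, even if two similarly expressed plasmids shared a strictly fixed capacity, adding 2 µg to 3 µg would leave PIAS1 at about 60% of control. Simple competition is therefore an unlikely explanation for a fall to a third. Steady tubulin argues against unequal loading, and the same graded response in three experiments makes chance differences in transfection implausible.

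I would take the result as good evidence that necdin lowers the level of co-expressed PIAS1 in these lysates, dose-dependently and by about threefold at the highest dose. Quantify Myc relative to γ-tubulin within the linear range, show all three experiments alongside the rising necdin signal, and describe the protein as Myc-PIAS1.

Your colleague's point defines the scope of that claim. The cells' own PIAS1 has not been measured, and it may respond by a different amount. To extend the finding, blot for endogenous PIAS1 after expressing necdin in most of the cells, or after sorting the transfected ones, so that untransfected cells do not dilute the change.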